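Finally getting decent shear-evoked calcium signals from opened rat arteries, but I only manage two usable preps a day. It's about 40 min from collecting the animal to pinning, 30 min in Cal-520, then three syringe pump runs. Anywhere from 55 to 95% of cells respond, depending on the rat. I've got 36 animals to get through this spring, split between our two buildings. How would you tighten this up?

I'd aim for more preps per rat and overlap their preparation. Two animals a day is respectable, and gets you through 36 in 18 working days.

1. Cut two or three segments per artery, keeping spares in cold physiological saline so that a damaged prep doesn't cost you the animal.

2. Load the next segment while imaging the current one. If a colleague can collect and dissect the next rat meanwhile, three animals a day may be realistic.

3. Standardise dye concentration, loading temperature, stretch and rest between runs. Watch chamber height especially, because shear in a parallel plate channel varies with its inverse square.

4. Finish each prep with ACh and report the percentages responding to flow and ACh separately, using a fixed threshold. Poor responses to both suggest damage or poor loading.

5. Check how each building culls, and use CO₂ in both if you can. In carotids at least, some pentobarbital products (Pentoject, but not Euthatal) can suppress flow responses despite washing, while ACh still works. If you need pentobarbital, record the brand and batch, and first compare it with CO₂ in a few rats.

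6. Balance experimental groups across buildings and days, and log the time from cull to pinning, so that housing or transport can't masquerade as a treatment effect. If there are two rigs, measure the delivered flow on both.

Your 55 to 95% spread could well be biological, but see whether it tracks building or cull method. Compare duplicate segments from the next four rats: disagreement within an animal points to technique, while agreement suggests the rat or its collection. Either way, average the segments so that each rat counts once.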